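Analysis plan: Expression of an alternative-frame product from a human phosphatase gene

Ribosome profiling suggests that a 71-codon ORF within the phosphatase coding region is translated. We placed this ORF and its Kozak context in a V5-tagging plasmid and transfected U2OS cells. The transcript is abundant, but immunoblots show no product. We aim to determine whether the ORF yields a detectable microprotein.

The blank blot will be treated as inconclusive. Cloning removed upstream sequence that may promote recognition of this start strongly enough to outweigh any upstream AUGs.

The primary comparison will include the current construct, one carrying the complete native leader, and one carrying that leader with its AUGs mutated. Sequences downstream of the ORF will be identical. We will transfect plasmids and assess V5 signal relative to construct mRNA. More protein from a long construct at similar mRNA levels will indicate a leader benefit. The band must disappear when the ORF's start codon is mutated.

To assess skipping, a matched set will carry a tag reporting a downstream AUG in another frame. More downstream product with less microprotein, at comparable mRNA levels, will support leaky scanning.

Neither mRNA transfection nor cell-free translation will overrule the plasmid result, because the former can weaken the benefit and the latter can invert it. We will assume no particular fold change, as the effect's generality and mechanism are unknown.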